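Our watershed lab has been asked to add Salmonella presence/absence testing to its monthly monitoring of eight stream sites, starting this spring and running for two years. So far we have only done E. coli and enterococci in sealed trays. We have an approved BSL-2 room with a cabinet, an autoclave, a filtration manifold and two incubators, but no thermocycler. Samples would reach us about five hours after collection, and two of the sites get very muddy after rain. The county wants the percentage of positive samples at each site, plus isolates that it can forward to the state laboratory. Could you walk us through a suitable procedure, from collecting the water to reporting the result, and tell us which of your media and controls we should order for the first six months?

I'd filter one liter per site and use enrichment culture, which needs no thermocycler and gives isolates in about a week.

Collect in sterile bottles, facing upstream, transport on ice and process that day. Filter through 0.45 µm membranes, changing them as they clog, and put all of a site's membranes in 100 mL of buffered peptone water. For muddy water, use a glass fiber prefilter or sterile diatomaceous earth and enrich that too, in 225 mL, since cells cling to sediment. Keep the sample volume constant so that percentages are comparable. Moore swabs avoid clogging, but need two visits and sample an unknown volume.

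Incubate for 18 to 24 hours at 36°C. Transfer 0.1 mL to 10 mL of Rappaport-Vassiliadis (RV) broth and 1 mL to 10 mL of tetrathionate, and incubate both for 24 hours at 41.5°C. Working in the cabinet, streak each on XLD and Salmonella chromogenic agar, then incubate for 24 hours at 36°C.

On transfer day, also streak the peptone water directly on XLT-4, incubate at 36°C and read at 24 and 48 hours. Both broths can miss Salmonella from streams, possibly because stressed cells tolerate them poorly. The gain is uncertain, since competitors may overgrow this plate, so record which routes yield isolates.

Purify up to three suspects per sample (red, usually with black centers, on XLD or XLT-4) on tryptic soy agar. Confirm with triple sugar iron, lysine iron, urea and Salmonella latex tests. Keep isolates on duplicate slants, and arrange shipping with the state laboratory beforehand.

Report "detected" if any route gives a confirmed isolate, or "not detected in 1 L" if all three are negative, and keep the same routes for both years. Put counts beside each site's percentage, since 24 samples leave a margin of up to about 20 percentage points. Record recent rainfall too.

Six months means 48 samples, or 66 tests with a monthly blank, positive control and stream sample spiked with about 50 CFU. Order 500 g each of peptone water, RV, tetrathionate base (plus iodine and brilliant green), XLD, XLT-4 base (plus supplement) and tryptic soy agar. Add 300 membranes, 100 prefilters, 200 latex tests, 200 tubes of each confirmation medium and 180 chromogenic plates in staggered deliveries. For controls, buy E. coli and an uncommon Salmonella serovar, which makes cross-contamination recognizable. Practice twice on spiked muddy water before spring.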